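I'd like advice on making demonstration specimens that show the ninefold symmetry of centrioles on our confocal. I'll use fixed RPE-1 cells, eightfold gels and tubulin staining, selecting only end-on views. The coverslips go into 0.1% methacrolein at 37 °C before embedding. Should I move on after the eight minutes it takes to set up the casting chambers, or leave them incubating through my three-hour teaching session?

Tilt is what most often blurs that symmetry, but selecting end-on views deals with it.

Your choice really sets how far a reaction proceeds, and it's tempting to treat further as safer. Yet a heavier treatment can sacrifice the property you wanted it for. People feeding tumour-conditioned medium to vessels on chips get stronger markers at high doses, but lose dependable flow, probably through overstimulation.

Your dose is anchoring time, and the property you need is physical separation between the nine microtubule bundles. Long anchoring restricts the centriole's expansion, probably by overfixing it. The bundles would sit closer together and be harder to distinguish, even in a fully swollen gel.

Take the eight minutes. The optimum for this treatment is about 7–10, with centrioles roughly 15% smaller at twenty minutes and a third smaller at three hours. Use a timer in case setup runs late, draw off the methacrolein promptly, and give two or three five-minute PBS washes before casting.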